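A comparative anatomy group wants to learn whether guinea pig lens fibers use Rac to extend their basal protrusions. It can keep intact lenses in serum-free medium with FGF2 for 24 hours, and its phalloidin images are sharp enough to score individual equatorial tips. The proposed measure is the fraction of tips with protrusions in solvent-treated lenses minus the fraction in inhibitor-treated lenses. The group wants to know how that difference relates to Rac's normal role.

First choose the FGF2 dose that makes cultured controls resemble freshly fixed lenses. If controls have protrusion fraction P and the inhibitor removes a share s, the measured difference is P − P(1 − s) = sP. FGF2 itself lowers P, so an excess shrinks the difference however well the inhibitor works. Omitting FGF2 inflates P.

In mice, roughly 1 ng/mL keeps fibers near normal, while 5–25 ng/mL, far below explant differentiation doses, already oversuppresses protrusions. Guinea pig requirements are unverified, so compare 0, 0.5, 1 and 5 ng/mL with fresh tissue at equal distances from the fulcrum.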